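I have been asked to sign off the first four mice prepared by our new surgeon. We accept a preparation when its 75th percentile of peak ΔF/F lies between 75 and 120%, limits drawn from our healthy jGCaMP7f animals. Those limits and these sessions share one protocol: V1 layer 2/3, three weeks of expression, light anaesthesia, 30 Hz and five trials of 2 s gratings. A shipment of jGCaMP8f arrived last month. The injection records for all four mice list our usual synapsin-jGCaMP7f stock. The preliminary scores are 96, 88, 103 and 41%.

Most people would hold each score against the acceptance range and investigate the low one, and that is the right move here.

I would hesitate if these mice expressed a different sensor from the animals that set the limits. In 30 Hz grating recordings, jGCaMP8f reaches roughly 0.4 times the jGCaMP7f peak even though it responds more strongly to one spike. Its quick transients can crest between frames, and they probably sum less during sustained firing. A score of 41% would be unremarkable with that sensor. But all four mice received jGCaMP7f, and the stimulus and frame rate are unchanged. Our limits apply as written.

My checks will be the usual ones.

1. I will inspect the registered movies for drift and make sure that the stimulus timestamps line up with the frames.
2. I will confirm that the script subtracts 0.7 times the neuropil and calculates (F − F0)/F0 from the mean of the 0.7 s preceding each grating.
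3. I will select cells with an evoked increase using one-way ANOVA at P < 0.01, keeping all five trials and our standard inclusion rules.
4. I will take each cell's peak at its preferred grating and recalculate the 75th percentile for each mouse.
5. I will pass the animals that fall between 75 and 120%. If the preliminary numbers hold, three pass and one is flagged.
6. For the flagged mouse, I will look for a cloudy window, bleeding, filled nuclei, an obscured eye or overly deep anaesthesia, and check that the field lies in V1. If I find a reversible cause, I will correct it and image again.

Until then, I will treat 41% as a real shortfall in that preparation or session. One low animal does not establish a fault in the surgeon's technique, but I will review its surgical notes with her.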